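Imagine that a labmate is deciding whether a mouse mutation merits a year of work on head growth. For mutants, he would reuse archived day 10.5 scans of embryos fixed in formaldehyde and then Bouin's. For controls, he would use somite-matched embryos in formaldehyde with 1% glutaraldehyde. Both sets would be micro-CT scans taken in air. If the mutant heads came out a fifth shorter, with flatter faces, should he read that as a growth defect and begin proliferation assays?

That result would not establish a growth defect, because genotype and fixative change together. Formaldehyde followed by Bouin's can shorten these soft heads by around a quarter, whereas glutaraldehyde mixtures take off far less. Processing alone could produce the whole gap. The flatter faces are ambiguous too: the Bouin's protocol can change shape, and the controls can deform during scanning in air while keeping their size.

A borrowed correction factor would not settle it. Laboratories report differing effects, and rescaling leaves any distortion in place.

He should collect mutants and littermate controls and treat them identically. To limit distortion, that means 4% formaldehyde and 5% glutaraldehyde in phosphate-buffered saline overnight at 4°C, then iothalamate meglumine for 1 hour at room temperature. Scaled photographs of six to ten submerged embryos per genotype, taken fresh, after each step and after scanning, will show whether processing affects size or shape differently in the two groups.

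He should commit to the proliferation work only if the difference survives that comparison.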